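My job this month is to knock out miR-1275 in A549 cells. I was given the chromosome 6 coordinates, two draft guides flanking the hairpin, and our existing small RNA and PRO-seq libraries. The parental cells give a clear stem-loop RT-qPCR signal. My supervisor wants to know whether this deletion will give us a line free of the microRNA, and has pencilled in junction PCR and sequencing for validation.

I must add a measurement of mature miR-1275 in every sequenced clone, beside parental cells and a synthetic RNA blank lacking it. A correct junction cannot establish absence, because this 17-nucleotide sequence also lies within a short transcript from the ribosomal DNA spacer promoter. Older genome builds left out most of those repeats, and my guides won't remove them.

Before editing, I'll run the mature sequence against T2T-CHM13, since a whole-hairpin query could miss the repeats. Then I'll remap both libraries, with multimappers kept and ribosomal filtering disabled, counting against a whole repeat unit, the annotated gene and housekeeping genes. Stranded PRO-seq reads reaching into distinct flanks should separate the candidates, and public PRO-cap can locate starts.

Even intense repeat transcription wouldn't tell me where the mature RNA comes from. That origin is disputed, and in some cells the annotated gene may account for all detectable signal, so the deletion is worth testing in A549. My background-subtracted clone-to-parent ratio will estimate what other sources contribute. I'll label a clone negative only if it matches the blank.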